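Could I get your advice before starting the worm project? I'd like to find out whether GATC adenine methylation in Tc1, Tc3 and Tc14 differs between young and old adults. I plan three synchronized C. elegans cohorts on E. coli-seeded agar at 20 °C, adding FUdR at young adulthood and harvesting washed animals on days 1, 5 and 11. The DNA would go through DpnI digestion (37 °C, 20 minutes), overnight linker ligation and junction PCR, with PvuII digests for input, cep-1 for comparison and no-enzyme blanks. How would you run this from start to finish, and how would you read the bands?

I'd run it as planned, and read a stronger DpnI junction band, relative to its PvuII input, as more methylation at that GATC site.

Synchronize three independent cohorts, keep the FUdR dose constant, and don't let the plates starve. At each harvest, remove dead animals, wash well, allow about half an hour for gut clearance, and freeze. Extract all ages together, gently, and split equal amounts of DNA into DpnI, PvuII and no-enzyme tubes. Digest, inactivate or clean up, and ligate the blunt linker overnight. Amplify with a junction primer and a locus-specific primer, choosing cycle numbers below saturation, and run all ages on one gel.

DpnI needs adenine methylation to cut, whereas PvuII reports how much target can be ligated and amplified. Calculate that ratio for each locus, which allows for copy number, then compare ages with cohorts as your replicates. Blanks should be essentially empty. A rise in the transposons with flat cep-1 suggests a selective increase, while a rise in all four suggests a broader change. Flat ratios mean no detectable difference. These are relative levels, not percentages methylated.

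I did wonder about FUdR, since older worms have had it for longer. To mimic your signal, though, it would have to alter adenine methylation or create ends that join the linker at those sites. It mainly blocks thymidylate synthesis and affects replicating cells, and the adult soma has stopped dividing. Any breaks it causes would also be in the blanks. It also keeps progeny from diluting the old worms' DNA, so I'd keep it and report the result as applying to FUdR-maintained adults.

Residual E. coli DNA is heavily GATC-methylated, but it lacks your worm primer sites. Sequence one product per locus to confirm the junction, and you can score the series.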